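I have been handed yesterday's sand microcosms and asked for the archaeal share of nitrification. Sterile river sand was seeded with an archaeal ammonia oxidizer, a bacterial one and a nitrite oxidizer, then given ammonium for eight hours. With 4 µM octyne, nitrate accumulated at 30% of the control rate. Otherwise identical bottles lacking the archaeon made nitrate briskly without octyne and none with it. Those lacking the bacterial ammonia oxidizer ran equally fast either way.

My first thought is whether the bacteria really stopped. When they keep working under octyne, as they can in sediment, the leftover rate exaggerates the archaeal contribution. But the bottles without the archaeon settle that: this dose silenced this strain in this sand. The archaeon itself was unaffected.

So I can use plain subtraction, with no need for extra gene counts or an inhibition model. I will assign the octyne rate to the archaeon and the difference from the control to the bacterium, reporting 30% and 70% with replicate uncertainty.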